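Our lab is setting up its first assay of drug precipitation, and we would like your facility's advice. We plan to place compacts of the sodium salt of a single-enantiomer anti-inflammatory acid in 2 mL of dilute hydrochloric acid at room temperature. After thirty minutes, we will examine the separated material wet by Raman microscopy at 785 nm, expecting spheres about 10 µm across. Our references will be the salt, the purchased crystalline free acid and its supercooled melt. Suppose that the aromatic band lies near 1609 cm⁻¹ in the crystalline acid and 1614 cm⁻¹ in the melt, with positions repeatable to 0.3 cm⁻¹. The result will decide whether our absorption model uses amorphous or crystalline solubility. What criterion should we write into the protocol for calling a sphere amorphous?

The tempting criterion is a band near 1614 cm⁻¹, so consider how that could mislead you.

Precision is adequate, since the separation is 1614 − 1609 = 5 cm⁻¹ against a repeatability of 0.3 cm⁻¹. Residual salt should be recognizable from your salt reference. Examining the material wet avoids drying artefacts, and a colourless, wet sample should heat little at modest 785 nm power.

The harder issue is whether your purchased acid represents every crystal that could form. An aromatic band reports local conformation and surroundings, not long-range order. Rapid precipitation could give another polymorph, a hydrate or an acid–salt complex whose band happens to lie near the melt's. If the purchased acid is racemic, its lattice may also differ from that of your single enantiomer. Shape cannot settle this, because crystals can grow as spherulites and droplets can crystallize while staying round. You could therefore obtain a repeatable melt-like position and still choose the wrong solubility.

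Crossed polarizers offer a cheap test of order that needs no matching reference. Nearly all drug crystals and most liquid crystals are birefringent, whereas a liquid or unstrained glass stays dark. Very fine crystallites can escape this test, but should usually retain sharper Raman bands than the melt.

I would write: “A sphere is called amorphous only if its interior stays dark on rotation between crossed polarizers, both before and after acquisition, and its fingerprint spectrum matches the melt in band positions and widths, with the aromatic band within 1 cm⁻¹ of the melt's and no additional sharp peaks. Birefringent spheres are recorded as ordered, and all others as unassigned.” Allow differences in the carbonyl region, where absorbed water may alter hydrogen bonding.

I expect, with moderate confidence, that your spheres will prove to be amorphous acid droplets. Use amorphous solubility if spheres meeting this criterion dominate the precipitate, recognizing that this supports it only for the conditions and thirty minutes tested.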